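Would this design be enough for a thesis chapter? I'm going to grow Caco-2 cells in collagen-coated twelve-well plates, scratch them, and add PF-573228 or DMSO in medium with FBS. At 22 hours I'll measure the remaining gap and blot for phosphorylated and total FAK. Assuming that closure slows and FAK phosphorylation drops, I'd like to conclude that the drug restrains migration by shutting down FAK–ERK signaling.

It would support saying that the drug inhibits FAK and slows closure. It wouldn't show that ERK was shut down, and ERK may be doing the opposite.

At 10 µM, PF-573228 raises phospho-ERK in subconfluent Caco-2 cells on collagen I in serum. The increase is there at one hour and reaches about twofold after a day, when FAK-pY397 is down. The same dose slows closure in confluent monolayers, so you could get both of your hoped-for results without any ERK suppression. Results do differ between labs, with decreases or no change in some systems, and you need to establish the direction in your own scratched cultures.

Here is what I would do:

1. Scratch extra wells for lysates, keeping coating, confluence, FBS and dose identical to the imaged wells.
2. Harvest drug and DMSO wells together at around one hour, and again at 22 hours.
3. Blot phospho-ERK and total ERK alongside pY397 and total FAK. Compare phospho-to-total ratios with DMSO from the same harvest.
4. Check that pY397 fell. If it didn't, confirm inhibition before going further.
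5. Let the ERK result set your wording.

If phospho-ERK falls too, the expected pathway response holds at those times, although showing that it causes the slower migration takes a further experiment. If it stays level, ERK could be buffered, independent of FAK or changing below your detection limit, and you can't claim suppression.

If it rises, you still have a working FAK inhibitor. Lost negative feedback might explain that, and so might a second target. Use a dose series and either knockdown or an unrelated FAK inhibitor before tying the rise to FAK.

Add the early harvest and the ERK blots now, and choose the chapter title once you have read them.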